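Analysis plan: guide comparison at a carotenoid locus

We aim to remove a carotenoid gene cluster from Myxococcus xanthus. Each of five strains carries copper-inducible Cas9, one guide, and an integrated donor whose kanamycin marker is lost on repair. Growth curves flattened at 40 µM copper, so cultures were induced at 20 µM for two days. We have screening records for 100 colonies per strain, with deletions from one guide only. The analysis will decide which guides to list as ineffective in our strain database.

The copper dose was chosen from growth curves, which measure tolerance of continuous Cas9 expression. Editing only requires cells to survive a short exposure and recover afterward. At 20 µM, weaker guides may have had too little Cas9, so none will be listed as ineffective until it has been retested with a strong pulse.

1. We will confirm that the Cas9-free parent tolerates 200 µM copper, five times the arresting level. The wild type tolerates about 500 µM.
2. Each strain will grow for about 48 hours at 30 °C with selection and no added copper.
3. Washed cells will spend four hours, about one generation, in fresh medium with 200 µM copper. Kanamycin will be omitted because edited cells lose resistance. Parallel portions will receive 100 or 300 µM, no copper, or the original mild induction.
4. Cells will be plated in soft agar without added copper or kanamycin and incubated for five to seven days.
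5. Colonies will be patched with and without kanamycin. Sensitive colonies will count as deletions only after PCR from outside the homology arms and sequencing.
6. We will report survival relative to uninduced cells and confirmed deletions per colony screened, then adopt the condition with the best frequency that leaves enough colonies.

A 95% chance of detecting a frequency p takes about 3/p colonies, so we will screen 300 per guide and condition to detect 1%. Each zero will be reported as a frequency below about 3/n under the stated induction. The existing zeros therefore mean only below about 3% at 20 µM.

Support for pulsing is thin, and the dose and duration are starting points that our controls will check. Differences of a few colonies will not be treated as improvements. Guides that remain negative after pulsing will be set aside, with their upper bounds recorded.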